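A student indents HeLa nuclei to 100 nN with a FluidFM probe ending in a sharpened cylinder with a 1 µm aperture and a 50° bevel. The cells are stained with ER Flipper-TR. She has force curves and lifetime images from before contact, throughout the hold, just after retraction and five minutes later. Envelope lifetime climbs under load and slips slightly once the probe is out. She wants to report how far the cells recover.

**1. What should she check first, and why?**

She should check the tip shape, because it decides whether retraction can be read as unloading. Pulling a pyramid out of a deeply indented nucleus appears to stress the cell again, lifting envelope and ER lifetimes above their indentation values. Passive relaxation cannot describe that increase. Her probe is a sharpened cylinder, for which lifetime should stay level or fall slightly, as it does here. She can go ahead with an ordinary recovery analysis.

**2. How does she measure recovery?**

She uses cells with the same approach speed, ideally 1 µm/s, and the same hold duration and retraction speed. She inspects the force curves for puncture, expected around 10–50 nN with cylinders. She then outlines the envelope, ER and contact site separately. For each image, she fits a two-exponential reconvolution with the short component fixed and keeps the long lifetime. For every cell and region, she calculates three differences:

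- The loading response is indented lifetime minus baseline.
- The withdrawal response is the first lifetime after retraction minus the last in contact.
- The remaining elevation is the five-minute lifetime minus baseline.

She compares these with drift in untouched cells and creep in cells kept indented for the same total time. A decline beyond those controls can be reported as recovery, and a remaining elevation near zero means the signal has returned to baseline.

**3. Would she need another probe to test an actin inhibitor?**

No. Cylinders concentrate tension at the contact site and load the ER less, which can expose cytoskeletal effects that pyramids mask. She can compare inhibitor with vehicle using her present settings. Because the evidence on probe shape is limited, a pilot should establish the size and duration of her responses. The dye senses lipid packing, so lifetime alone will not prove that a drug effect is mechanical.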